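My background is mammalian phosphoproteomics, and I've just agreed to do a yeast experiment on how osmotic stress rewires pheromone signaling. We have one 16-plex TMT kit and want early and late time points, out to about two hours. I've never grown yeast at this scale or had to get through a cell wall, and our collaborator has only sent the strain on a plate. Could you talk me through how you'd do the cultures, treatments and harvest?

I'd compare untreated, pheromone, KCl and both at 10 and 120 minutes in biological duplicate, filling sixteen channels. If you only need the effect of stress on pheromone-treated cells, use those two arms in quadruplicate for better power.

- Confirm the strain is MATa, and ask whether it is bar1 deleted. Use about 100 nM alpha factor if so, otherwise 5 to 10 µM, because Bar1 degrades it.
- Grow overnight starters from separate colonies in YPD at 30 °C and 200 rpm. Dilute to OD600 0.1 and grow to 0.5, with flasks one-fifth full. Allow 50 to 100 mL per sample for milligram protein yields, and start late samples thinner.
- Add an equal volume of warm medium containing 1.5 M KCl, double-strength pheromone, both or neither. Sorbitol is also common, but with high-dose pheromone it can kill many cells within two hours, and you can't exclude those from a lysate.
- Quench directly with cold TCA to 10%, since spinning or washing live cells can trigger stress signaling. After ten minutes on ice, pellet, wash with cold acetone and freeze.
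- Bead-beat with 0.5 mm glass beads in buffered 8 M urea with phosphatase inhibitors, using six 30-second bursts with cooling between. Check the pH is near 8, then digest as usual.

Before committing the kit, rehearse once, blotting for phospho-Hog1 and phospho-Fus3 and checking for shmoos at two hours. Survival may vary with strain and medium, so stain each arm with 0.01% methylene blue, and lower the KCl or pheromone if over roughly a tenth stain blue (dead). Save unenriched peptides too, because protein abundance will have shifted by then.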